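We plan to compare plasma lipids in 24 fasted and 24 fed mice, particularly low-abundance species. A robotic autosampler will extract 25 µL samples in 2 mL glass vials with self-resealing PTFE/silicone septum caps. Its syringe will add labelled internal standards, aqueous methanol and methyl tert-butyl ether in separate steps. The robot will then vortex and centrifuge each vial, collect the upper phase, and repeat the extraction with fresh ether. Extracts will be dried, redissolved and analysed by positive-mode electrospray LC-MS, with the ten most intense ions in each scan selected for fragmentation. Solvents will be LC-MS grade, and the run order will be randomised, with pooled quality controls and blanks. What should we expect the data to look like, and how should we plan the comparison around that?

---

The biological expectation is a spectrum rich in phosphatidylcholines, sphingomyelins, cholesteryl esters and triacylglycerols, with feeding generally raising triacylglycerols and fasting raising acylcarnitines. Whether scarce species appear depends on what else reaches the source.

Drift is addressed by randomisation and pooled controls, and variable recovery by internal standards added first. Solvent impurities should be minor at this grade, and glass avoids most tube-derived plasticisers. The cap, however, is also part of the extraction vessel.

An intact septum presents only PTFE to the liquid. Here it is pierced at least three times before the first vortex, then again for collection and re-extraction. The silicone reseals, but the PTFE film does not. Ether is therefore shaken against exposed silicone, which it swells and from which it can extract siloxane oligomers. These hydrophobic compounds would follow the lipids into the upper phase, concentrate on drying and ionise well in positive mode.

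The likely result is a strong ladder of polydimethylsiloxane ions spaced by 74.019 Da, often as ammonium adducts, with distinctive silicon isotope patterns and retention overlapping the lipids. This is probable, although its intensity depends on the septum. With only 25 µL of plasma, these ions could occupy many of the ten fragmentation slots and suppress coeluting lipids. Abundant classes would still look respectable while scarce species went unidentified. Since feeding also changes the competition for those slots, missing identifications could masquerade as group differences.

Blanks would reveal the contamination only if they underwent the same punctures, and subtraction cannot recover spectra that were never acquired. An exclusion list would free slots but leave suppression untouched. The source therefore needs removing before the mouse samples are committed.

The extraction should use silicone-free closures, such as solid PTFE-lined caps removed for each transfer. Before the study, a full robotic blank and spare pooled plasma should be run with both old and new closures, to confirm that the ladder is absent with the replacement and scarce lipids are fragmented. The 48 samples can then be compared by standard-normalised precursor peak areas.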